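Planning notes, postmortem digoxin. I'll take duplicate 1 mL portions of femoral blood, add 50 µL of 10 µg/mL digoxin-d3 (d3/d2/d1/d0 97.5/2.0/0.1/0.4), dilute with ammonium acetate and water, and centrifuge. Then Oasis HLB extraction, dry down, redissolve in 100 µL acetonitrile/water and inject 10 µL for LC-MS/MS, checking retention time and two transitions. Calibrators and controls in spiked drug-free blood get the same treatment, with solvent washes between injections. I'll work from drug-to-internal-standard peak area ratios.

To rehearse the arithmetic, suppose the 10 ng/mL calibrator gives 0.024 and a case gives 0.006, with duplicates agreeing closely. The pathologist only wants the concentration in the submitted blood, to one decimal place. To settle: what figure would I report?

The 0.4% d0 in the internal standard is ordinary digoxin. That sounds negligible, but its importance depends on how much standard goes in. I am adding 50 µL of 10 µg/mL, or 500 ng, to each 1 mL of blood, so every tube receives 2 ng/mL of unlabelled drug. That is as much as a high therapeutic concentration. It has the right retention time and both transitions, and neither close duplicates nor clean solvent washes would expose it.

Drug-free blood with internal standard should give a ratio of about 0.4/97.5, or 0.004. The calibrator agrees with this, since its 10 ng should contribute about 0.020 and the impurity supplies the remaining 0.004.

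Calibrators and cases share the contribution, but it is additive, so it does not cancel in a simple proportion. Taking 0.006/0.024 × 10 would give 2.5 ng/mL. Allowing for the intercept gives (0.006 − 0.004)/(0.024 − 0.004) × 10, so **the figure for this rehearsal is 1.0 ng/mL.** A multipoint curve with a freely fitted intercept would make the same correction, whereas one forced through zero would not.

Two thirds of the case's digoxin peak would come from my own reagent, and an error of only 0.001 in its ratio would move the result by 0.5 ng/mL. That is too fragile for reporting real cases to one decimal place.

Before running them, I'll dilute the internal standard fiftyfold to add 10 ng per portion, cutting its contribution to about 0.04 ng/mL. Each batch will include blank blood with and without internal standard, a multipoint curve with a fitted intercept, and a control near 1 ng/mL.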